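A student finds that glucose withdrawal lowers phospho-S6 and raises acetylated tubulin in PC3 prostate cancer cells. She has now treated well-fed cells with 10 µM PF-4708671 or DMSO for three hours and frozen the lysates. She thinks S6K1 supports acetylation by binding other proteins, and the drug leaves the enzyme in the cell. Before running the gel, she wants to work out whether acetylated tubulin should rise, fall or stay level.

PF-4708671 raises phosphorylation of S6K1 at Thr389 even as it blocks catalysis. To see why that matters, follow how each band arises.

Phospho-S6 reports the kinase's output, whereas phospho-Thr389 reports its input from mTORC1. Glucose withdrawal cuts the input, so both fall and dephosphorylated S6K1 accumulates. The drug cuts the output and leaves S6K1 hyperphosphorylated, a state reported to favor the nucleus. The same faint phospho-S6 band therefore comes from two different forms of the protein.

Now take the working model that dephosphorylated, cytoplasmic S6K1 supports acetylation:

Supporting pool = total S6K1 × fraction dephosphorylated × fraction of that form in the cytoplasm.

Starvation enlarges the second term and the drug shrinks it, even if the first never changes. She should therefore predict a fall in acetylated tubulin, as happens when S6K1 is depleted.

The procedure follows from this reasoning.

1. Tabulate S6K1 abundance, activity, phosphorylation and location for each treatment, since equivalence requires all four to match.
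2. Add a dose series at three hours and a time course at 10 µM, with matched DMSO and separate starved dishes.
3. Probe each lysate for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and α-tubulin. Read inhibition from phospho-S6.
4. Compute fold change = (acetylated/total tubulin, treated) ÷ (acetylated/total tubulin, control). No general size is established for the fall.
5. Confirm that the drug raises phospho-Thr389 and lowers acetylation, that starvation does the reverse, and that both lower phospho-S6.
6. Compare with S6K1 knockdown and re-expression, remembering that S6K2 can compensate.

Evidence for the drug effect is limited to one cell line, and relocation and kinase independence are inferred. A need for catalysis or an off-target action could also produce a fall. She can distinguish these by treating S6K1-deficient cells, measuring nuclear and cytoplasmic S6K1, and comparing rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants.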